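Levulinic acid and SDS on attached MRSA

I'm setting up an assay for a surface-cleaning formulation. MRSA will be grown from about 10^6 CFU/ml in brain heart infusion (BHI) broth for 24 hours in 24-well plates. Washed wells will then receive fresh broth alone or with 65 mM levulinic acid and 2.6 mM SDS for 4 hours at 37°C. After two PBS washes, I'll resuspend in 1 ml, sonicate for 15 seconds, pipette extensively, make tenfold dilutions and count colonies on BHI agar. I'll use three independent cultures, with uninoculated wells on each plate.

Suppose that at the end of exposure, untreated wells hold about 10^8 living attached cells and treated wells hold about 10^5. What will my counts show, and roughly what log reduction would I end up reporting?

The true difference is a thousandfold, so the counts will reflect it provided that living cells form colonies with similar efficiency in both groups.

Carried-over levulinic acid and SDS could in principle inhibit survivors on the agar. However, if roughly 50 µl remains at each 1 ml exchange, two washes and resuspension dilute them about 8,000-fold, to around 8 µM and 0.3 µM. Some SDS will bind to the biofilm, but the countable plates involve a further tenfold to hundredfold dilution, followed by diffusion into the agar. PBS also converts the acid to its far less active anion. Neither agent should approach an inhibitory concentration.

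Acid and detergent could also leave survivors too injured to grow or to tolerate sonication. Losing a whole extra log would require nine in ten to fail. Rich, neutral, nonselective BHI agar favours repair, and thick-walled staphylococci tolerate brief sonication well, so a modest loss is more likely.

Finally, SDS could loosen clumps, making treated cells disperse better than controls and understating the reduction. Both groups are sonicated and extensively pipetted, though, and even a twofold difference in dispersal would shift the result by only 0.3 log.

The counts should therefore show about 10^8 CFU per untreated well and 10^5 per treated well. Plating 100 µl would give roughly 100 colonies at the 10^-5 and 10^-2 dilutions, respectively. The reported result would be about a 3-log, or 99.9%, reduction in viable attached MRSA relative to the untreated control, reflecting killing together with any detachment or prevented growth.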